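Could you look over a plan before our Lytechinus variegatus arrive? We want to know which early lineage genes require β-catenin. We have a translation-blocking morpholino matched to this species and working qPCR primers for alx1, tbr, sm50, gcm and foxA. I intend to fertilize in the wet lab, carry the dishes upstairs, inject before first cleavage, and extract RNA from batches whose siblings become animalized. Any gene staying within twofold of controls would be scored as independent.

The change that matters most is to take the eggs upstairs unfertilized and inject them before adding sperm. A morpholino cannot remove β-catenin made in the burst that follows fertilization. In Paracentrotus lividus, some 20 minutes of translation gives nearly normal skeletogenic transcript levels, although those genes require β-catenin and the embryos still become animalized. Your schedule could therefore score dependent genes as independent.

1. Divide one spawning into uninjected controls, eggs given a control morpholino, eggs given the β-catenin morpholino, and siblings given it about 20 minutes after fertilization. Hold them at one temperature and record injection times.
2. If you also want production times, inject more eggs with the morpholino paired to a complementary photocleavable oligonucleotide. Release it with 365 nm light before fertilization, minutes afterward, and at intervals through blastula stages.
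3. Confirm that release before fertilization matches the plain morpholino phenotype and silences a reporter bearing the target site. Keep irradiated uninjected and unirradiated injected controls. A minority of the latter may gastrulate late.
4. Collect at late blastula for activation and mesenchyme blastula for maintenance, staging by your controls.
5. Run all five assays. A drop of more than twofold in foxA and gcm shows that the later block worked, even if skeletogenic transcripts hold steady.
6. Stain for tbr by in situ hybridization. Look for fewer, patchy cells that fail to ingress, which pooled RNA can hide.
7. Score a gene lost only with the earliest block as dependent, with brief production sufficing. An unchanged value from a later block alone is inconclusive. The earliest release that gives normal expression is an upper bound on the production time needed.

Establish your own timings, because the P. lividus figure has little replication and may differ with species and temperature. It comes from photorelease, and it describes how long protein is made, which may be shorter than how long it acts.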